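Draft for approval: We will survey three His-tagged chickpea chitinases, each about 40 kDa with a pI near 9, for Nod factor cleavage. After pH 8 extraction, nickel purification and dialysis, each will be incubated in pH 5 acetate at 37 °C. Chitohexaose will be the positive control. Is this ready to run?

Comments: Several distinct reactions get only one recipe, so those it suits least will be underrated. Soil bacteria likewise seem poor at making iron-binding compounds when the common medium offers the wrong carbon source.

Your purification and buffer are that medium. At least one plant chitinase treated this way cleaves oligomers while its Nod factor activity goes undetected, possibly through instability or unsuitable pH. Yours might also be wrongly excluded. Check before scoring any as negative:

1. Extract and elute cold at pH 7.5.
2. Add an equal volume of glycerol immediately and bring to pH 7.0.
3. Replace dialysis with strong dilution of the imidazole, and assay fresh at pH 7.0.
4. Retest negatives at pH 5, 6 and 7 from one fresh preparation.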